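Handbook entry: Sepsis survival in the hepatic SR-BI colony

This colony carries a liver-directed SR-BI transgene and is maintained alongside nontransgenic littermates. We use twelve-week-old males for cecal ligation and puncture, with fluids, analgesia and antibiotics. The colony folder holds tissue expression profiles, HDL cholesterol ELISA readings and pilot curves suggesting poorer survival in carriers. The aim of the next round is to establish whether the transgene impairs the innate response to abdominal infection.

Mouse adrenals stock their cholesterol from HDL, so extra SR-BI in the liver can leave them almost empty before surgery, even when they barely express the transgene. The resulting corticosterone shortfall can pass for an immune defect.

1. Stain adrenal cryosections with Oil Red O at baseline and 24 hours after surgery, using about five mice per group. Report 100 × droplet area / cortical area. Counterstain and include wild-type tissue in every batch, because depleted sections look like failed stains.

2. Do not substitute HDL readings for histology. They do not measure stores and may depend on the assay. Check ELISA against an enzymatic assay on identical samples, with sex-matched controls.

3. Compare septic corticosterone between genotypes, with about eight mice each. An inadequate response can still rise above baseline.

4. Assign both carriers and littermates to steroid and vehicle arms. This step matters most, because untreated curves cannot separate hormonal from immune causes. Allow about 17 per arm for a large rescue, and more to test a genotype-by-treatment interaction.

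5. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Give half doses daily for four more days. Add a glucocorticoid-only arm, since its sufficiency varies between models.

6. Score each steroid arm against the vehicle arm of the same genotype. Steroids can worsen control survival, so converging curves do not demonstrate rescue.

7. Read survival together with lipid and hormone results, because steroids also suppress inflammation directly. Benefit with both deficits supports an adrenal contribution, whereas no benefit suggests other mechanisms. Partial lipid loss alone does not establish insufficiency.

Repeat these checks for each new line. Support is limited to males with early, antibiotic-treated sepsis, and diversion of cholesterol to the liver is inferred rather than traced.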